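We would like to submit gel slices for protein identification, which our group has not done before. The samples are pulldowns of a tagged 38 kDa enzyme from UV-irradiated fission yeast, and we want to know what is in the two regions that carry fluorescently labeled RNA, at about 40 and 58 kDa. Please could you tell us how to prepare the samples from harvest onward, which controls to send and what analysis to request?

I would run a scaled-up, stringently washed pulldown and submit both regions for in-gel trypsin digestion and LC-MS/MS. The 40 kDa signal is probably your enzyme carrying a short RNA fragment. The 58 kDa signal could be the enzyme with longer RNA or a ligated adapter, another protein, or a minor, slower form of the enzyme that crosslinks well. Confirm the facility's requirements before starting.

Begin with about 1 to 2 litres per sample at an OD600 of 0.5 to 0.8. Irradiate as before, harvest cold and freeze in liquid nitrogen. Cryogrind or bead-beat, using 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and protease inhibitors. Clear the lysate, capture the protein and wash with 0.5 to 1 M NaCl, or with 6 to 8 M urea if your tag permits. Keep RNase treatment and labeling unchanged so the bands stay in place.

Elute in LDS buffer at 70°C for ten minutes and run a precast Bis-Tris gel with empty lanes between samples. Use nanobody or covalently coupled beads for immunocapture, because antibody heavy chain runs near your upper region. Scan the fluorescence, stain with colloidal Coomassie and cut using an actual-size printout. Wear gloves and use fresh blades to limit keratin. Put each 2 to 3 mm slice in a low-binding tube and keep it cold. Slices without visible stain can still yield identifications.

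Send matching regions from irradiated untagged cells and unirradiated tagged cells, ideally in three biological replicates. Include a high-RNase lane too, since collapse of the upper signal toward 40 kDa suggests the same enzyme carrying longer RNA. Also blot a little of each eluate for the tag, with a long exposure. A tag-specific 58 kDa band present without UV suggests a form of the enzyme whose shift is not due to crosslinked RNA.

Request label-free quantification and a search against the S. pombe proteome, your tagged sequence and common contaminants at 1% false discovery rate. Ask for unique peptide counts and intensities per slice. If the blot shows that upper form, ask about modification and isoform searches too. Mapping crosslinked peptides requires a separate specialist workflow.

Each slice will contain many proteins, so confirm the RNA carrier by tagging or deleting a candidate and checking whether the fluorescent band shifts or disappears.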